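A western blot is meant to show how much of a protein a sample contains. Worms ground without detergent are usually spun first to clear debris, but membranes sink too, taking their proteins along. If a mutant sends more of a protein into that pellet, it appears to have less, however often the experiment is repeated.

Lipid chemists face something similar when they remove fat by shaking an extract with hexane and watery methanol. Ceramides, a weakly polar class, partly leave in the discarded hexane, while phospholipids stay. In both methods, the property that decides what gets thrown away also distinguishes the things being measured.

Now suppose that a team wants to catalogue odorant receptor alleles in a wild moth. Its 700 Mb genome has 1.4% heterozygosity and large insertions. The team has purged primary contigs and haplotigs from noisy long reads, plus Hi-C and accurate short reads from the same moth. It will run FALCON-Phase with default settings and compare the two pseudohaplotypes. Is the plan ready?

This plan also sorts its material before counting, and the count will favour whatever passes. Haplotigs, the stretches representing the second chromosome copy, are placed by alignment to the primary contigs. Alignment acts as the spin or the hexane, and an end unique to one haplotype is the pelleted protein or lost ceramide. Receptors lying there would seem not to exist.

The plan needs changing, because FALCON-Phase trims each haplotig to its aligned span and can silently shed tens of megabases. Edit the placement script to report every placed haplotig from zero to its full length, still using alignment to locate it. Run Merqury with the short reads before and after phasing: missing heterozygous k-mers, the short words specific to one copy, should barely increase. Then compare alleles by aligning unzip-style haplotigs to the phased primary, since pseudohaplotypes fill their gaps with primary sequence.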